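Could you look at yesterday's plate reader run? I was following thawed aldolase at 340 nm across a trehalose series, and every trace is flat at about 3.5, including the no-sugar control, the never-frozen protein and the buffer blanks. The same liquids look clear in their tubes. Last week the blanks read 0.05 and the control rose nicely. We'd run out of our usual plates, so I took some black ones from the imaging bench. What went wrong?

The plates are almost certainly blocking the beam. Absorbance is read through the bottom of the well, and a solid black plate passes essentially no light, so even buffer reads at the instrument's ceiling of about 3.5.

Hold one up to the light, then read an empty well and a buffer well at 340 and 600 nm. The result should match one of these:

1. If the bottom is opaque and both wavelengths read high, it's a solid black plate. Switch to clear, flat-bottomed plates, ideally UV-transparent, although ordinary clear polystyrene usually works at 340 nm.
2. If the bottom is clear and only 340 nm reads high, the base, lid or seal is absorbing UV. Remove any cover or change plates.
3. If the bottom is clear but both read high, look for a protective backing film or a wrong plate definition that puts the beam on the black walls.

If your usual plate type also reads 3.5, have the reader's lamp and filter checked. Until more plates arrive, you can run the key samples in a quartz cuvette.

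Yesterday's traces can't be rescued by blank subtraction and say nothing about trehalose. Repeat with freshly thawed aliquots, since the leftovers will have aged, and confirm that buffer reads about 0.05 before you thaw them.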